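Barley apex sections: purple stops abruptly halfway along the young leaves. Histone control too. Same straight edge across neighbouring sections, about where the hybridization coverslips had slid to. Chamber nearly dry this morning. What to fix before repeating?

Fix the coverslips and the chamber humidity. A straight edge that crosses neighbouring sections and also cuts off the histone signal follows the slide rather than the biology. The uncovered tissue almost certainly lost its probe solution or dried out, so leave the probes and protease treatment as they are.

1. Keep the chamber wet. Use a box with a gasket, or seal it inside a plastic bag, and line it with towels soaked until there is free liquid in the bottom. Roughly match your hybridization buffer, typically with 50% formamide in 2x SSC, and raise the slides clear on rods.

2. Stop the sliding. Check the oven shelf and supports with a spirit level, turn off any rocking, and keep slides from touching each other or the towels, which wicks solution away. Check the coverslips again once the box is in place.

3. Use the right volume. About 100 to 150 µl suits a 24 by 60 mm coverslip. Much more lets it float away, while too little lets air creep in. Mount sections at least 3 to 5 mm inside its edges.

4. Keep the tissue covered afterwards. Float the coverslips off in warm SSC, and use a level, humid box for the antibody and colour steps too, since poor coverage there can leave a similar edge.

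Before using good sections, run a blank slide with buffer and a coverslip overnight at your usual temperature. If the coverslip moves, correct the level or volume. If the liquid retreats from its edges, improve the seal. Should either persist, switch to adhesive hybridization chambers or seal the edges with rubber cement.

In the repeat, put histone control sections at both ends of a slide. Expect scattered positive cells, naturally becoming fewer towards the tips of older leaves, with no shared straight boundary. Use fresh sections, and don't score expression boundaries from this run, because evaporation may have affected the covered parts too.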